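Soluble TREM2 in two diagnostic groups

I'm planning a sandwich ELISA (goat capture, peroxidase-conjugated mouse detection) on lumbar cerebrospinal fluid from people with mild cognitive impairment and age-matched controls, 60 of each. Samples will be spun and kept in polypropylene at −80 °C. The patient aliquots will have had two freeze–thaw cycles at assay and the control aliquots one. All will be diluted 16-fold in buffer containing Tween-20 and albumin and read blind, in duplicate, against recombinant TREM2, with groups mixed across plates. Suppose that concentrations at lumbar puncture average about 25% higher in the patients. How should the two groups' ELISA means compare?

A sandwich ELISA gives signal in proportion to the molecules that bind both antibodies, so handling matters if it destroys their epitopes or removes protein from solution. Soluble TREM2 is a small, glycosylated ectodomain with a disulfide-stabilised immunoglobulin fold, and it generally tolerates a few freeze–thaw cycles. Spinning the fluid and storing it in polypropylene at −80 °C further limit degradation and adsorption.

The extra cycle does fall entirely on the patients, so mixing groups across plates will not cancel it. However, that one thaw would have to remove 20% of their detectable protein to erase a 25% excess, whereas a realistic loss is roughly zero to a few percent. Even a 3% loss would leave a ratio of 1.25 × 0.97, or about 1.21, and any loss would shrink the difference.

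The patients' ELISA mean should therefore be about 25% higher than the controls', give or take sampling and assay variation. Multiply the interpolated concentrations by 16, compare the groups as planned, and record the thaw counts in the methods.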